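A diffusion cell is meant to show how quickly a formulation releases drug across a membrane. I've been reading that nylon membranes keep some drug themselves and can make lipid-rich formulations look sluggish, possibly by attracting the vesicles that carry it.

Artificial lipid vesicles, used as stand-ins for cells, have a related fault. Antibody fragments with aromatic attachments bind them without any target, probably where cholesterol leaves greasy openings, and a polymer coat suppresses this. Each time, a supposedly neutral surface turns out to be a binding partner.

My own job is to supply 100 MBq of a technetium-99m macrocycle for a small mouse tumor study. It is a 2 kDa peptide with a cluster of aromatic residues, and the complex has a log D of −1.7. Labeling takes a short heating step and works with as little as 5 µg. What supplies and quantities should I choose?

With so few molecules present, the small attractions of any container could add up to a large loss. My vial would be the nylon, and my aromatic cluster resembles the antibody's attachments. If I shrink the batch to suit the order, I may make well-labeled tracer that I can't withdraw.

Plain glass can hold back more than 80% at 5 µg, even with that log D, though I shouldn't treat the figure as precise. I'll order silanized vials, label 15 µg with about 850 MBq, and dispense only part. Counting the liquid and the emptied vial will tell me the real recovery.

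Unlike a polymer coat, my extra peptide can compete for the target. Still, tumors can take up most tracer at middling molar activity, so roughly 110 GBq/µmol is a reasonable start. I'll test it by biodistribution and record the peptide mass each mouse receives.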